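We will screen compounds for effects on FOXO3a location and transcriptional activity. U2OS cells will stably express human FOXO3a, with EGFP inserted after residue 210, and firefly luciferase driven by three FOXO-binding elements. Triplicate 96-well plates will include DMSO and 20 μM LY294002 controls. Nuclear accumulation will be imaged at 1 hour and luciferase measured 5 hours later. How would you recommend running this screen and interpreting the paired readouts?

Rebuild the fusion before screening, because this construct is very unlikely to report FOXO3a transcriptional activity.

Residue 210 lies within the forkhead DNA-binding domain, which spans roughly residues 155–250, and specifically in the recognition helix that enters the major groove. Inserting about 240 residues of EGFP there should destroy sequence-specific binding. The AKT sites and transport signals lie elsewhere, so the fusion may still enter the nucleus convincingly with LY294002. Luciferase could also rise through endogenous FOXO proteins, making the controls look satisfactory although the two readouts come from different molecules. A weak response would make real activators appear to cause translocation alone.

Move EGFP to a terminus with a flexible linker. Confirm that the fusion raises reporter output above that of reporter-only cells, comparably to untagged FOXO3a, and that a DNA-binding mutant does not. Then run the planned time points, scaling each plate to DMSO and LY294002 and counterscreening for toxicity and direct luciferase effects. Compounds that raise both readouts will then be credible FOXO3a activators.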